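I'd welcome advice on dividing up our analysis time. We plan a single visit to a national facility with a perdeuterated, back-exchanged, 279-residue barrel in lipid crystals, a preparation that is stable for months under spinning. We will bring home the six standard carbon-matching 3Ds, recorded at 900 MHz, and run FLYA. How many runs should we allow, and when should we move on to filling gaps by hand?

Sample decay is what people usually fear on a long visit, but months of stability put that to rest.

Before dividing the time, notice that data collection will close before you know whether the data single out one answer. Where many components look alike and are connected only by inference, rival solutions survive, and repeating a calculation supplies nothing to eliminate them. Your carbons will be grouped by amide peaks that sometimes coincide, then matched to other carbons with much the same shifts. This is probably why six beautiful spectra can give confident assignments for only a quarter of a barrel like yours. Your gaps would be most of the protein, and the spectrometer would no longer be available.

So lengthen the visit now to hold one more complete pair. On arrival, acquire (H)CANH and briefly test the longer experiments. Go for 4D (H)COCANH plus (H)(CO)CACONH if the signal supports them, and otherwise 3D (H)N(CA)(CO)NH plus (H)N(CO)(CA)NH. Either may get you to about half the sequence, and piling on others seems to add little, though these estimates rest on slender evidence.

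Back home, allow ten runs, with a population of 50 and 15,000 iterations, keeping shifts on which at least 80% agree. Repeat with subsets of the peak lists, and move to manual work when adding data barely raises coverage. Begin that work by checking every automated stretch, against the 4D pair if you have it, and then build outward from those you can confirm.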